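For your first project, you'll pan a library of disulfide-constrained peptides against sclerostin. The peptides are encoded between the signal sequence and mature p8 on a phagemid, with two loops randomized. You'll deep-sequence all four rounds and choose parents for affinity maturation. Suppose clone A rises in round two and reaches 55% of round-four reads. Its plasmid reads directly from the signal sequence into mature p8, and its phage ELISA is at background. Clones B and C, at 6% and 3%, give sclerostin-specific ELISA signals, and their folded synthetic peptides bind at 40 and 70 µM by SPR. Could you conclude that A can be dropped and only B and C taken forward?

Dropping A would be a mistake if its abundance reflected a useful binder that the ELISA had missed. A negative ELISA alone could result from poor display or incorrect disulfide formation, but the plasmid settles the matter. The signal sequence runs directly into mature p8, so A encodes ordinary coat protein with no library peptide and has no loops to mature. Even if it arose by deletion from a binder, it retains nothing of that sequence.

Its rise also has an ordinary explanation. Peptide fusions can burden secretion and phage assembly, so an insertless clone carried through the washes as background can gain at every amplification. Reaching 55% requires no recognition of sclerostin, in agreement with the ELISA.

The next concern is that the same growth bias might have promoted B and C. Their case, however, rests on direct binding evidence. Both give target-specific phage signals, and both bind as folded synthetic peptides by SPR, which rules out dependence on the phage particle and makes a plate artefact unlikely. Affinities of 40 and 70 µM are weak but unsurprising for first hits from p8 display, where multivalency lets weak ligands survive selection. Improving them is the purpose of maturation.

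Finally, A might have obscured other candidates. Occupying 55% of the reads reduces the depth available for everything else only about twofold, which matters little in deep sequencing and does not itself reorder the remaining clones. With A excluded, B and C make up about 13% and 7% of reads. A better rare binder may exist, but the project needs workable parents, and two have been confirmed by independent assays.

There is essentially no risk of losing a sclerostin-binding peptide by discarding A. It can be dropped, and B and C taken forward into affinity maturation.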